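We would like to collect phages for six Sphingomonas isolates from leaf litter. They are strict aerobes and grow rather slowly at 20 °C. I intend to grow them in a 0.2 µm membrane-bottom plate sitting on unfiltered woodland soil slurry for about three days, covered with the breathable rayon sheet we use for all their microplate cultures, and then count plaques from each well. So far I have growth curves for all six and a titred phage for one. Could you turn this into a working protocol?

Close every well with adhesive PCR film in place of the rayon sheet. The slurry will not reliably replace liquid lost from vented wells, and shrinking wells give less phage in broth and may give none in soft agar. Phages cross the membrane without any evaporative pull, and even aerobic hosts can support enrichment under a seal.

1. Take the underdrain off the plate.
2. Prepare each isolate in medium with 1 mM CaCl2. About 10^5 CFU/mL suits fast growers, so inoculate yours more heavily, guided by your growth curves.
3. Give each isolate both broth and 0.5% agar wells, because agar helps some phages considerably and others not at all. Note the fill volumes.
4. Rub the film down firmly around each rim without pressing on the membranes. Do not prick air holes.
5. Set the membranes on the slurry in a lidded tray and close its joint with Parafilm.
6. Incubate for about 68 hours at 20 °C and 100 rpm.
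7. Check the volumes. If any have fallen, correct the seal and repeat before accepting a negative result.
8. Mix 100 µL of phage buffer into each agar well. Move all enrichments to a fresh filter plate with its underdrain on, spin into a collection plate at 2,000 × g for 10 minutes, and plate on the matching hosts.

Before screening, run these steps with your known phage at 10^6 PFU/mL in the reservoir, including some wells without bacteria. Recovery is well titre divided by reservoir titre. Look for about one without the host and well above one with it.

Evidence on covers is limited, and breathable sheets are untested, although they would permit both evaporation and drainage. If an isolate grows poorly when sealed, compare covers over a spiked reservoir, checking volume and recovery, before changing the protocol.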